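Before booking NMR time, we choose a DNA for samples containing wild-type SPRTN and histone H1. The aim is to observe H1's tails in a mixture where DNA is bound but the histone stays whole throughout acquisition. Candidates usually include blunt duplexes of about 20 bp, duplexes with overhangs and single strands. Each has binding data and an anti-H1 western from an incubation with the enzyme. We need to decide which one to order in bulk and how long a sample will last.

Do not choose a DNA because its western looks unchanged. Short blunt duplexes make SPRTN shave roughly 2 kDa from the C-terminus of H1, leaving a protein that can blot like the original. You could end up interpreting signals from a released peptide as a mobile, attached tail.

1. Label a test batch of H1 on a cysteine placed at its last residue, so that even shallow cleavage separates dye from protein.
2. Purify away excess dye, because it can cover the product.
3. Incubate each candidate under the intended NMR conditions for the full acquisition time, since activation depends on salt as well as DNA. Include no-DNA and no-enzyme tubes to establish background.
4. Resolve timed samples by Tris-Tricine electrophoresis and scan unstained, with the front retained, to preserve the smallest peptide. Its accumulation above background marks an activator.
5. Fit the fraction of starting full-length fluorescence to F(t) = P + (1 − P)exp(−kt), where P is the plateau. The curve tells you how long enough H1 remains whole.
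6. If no candidate lasts, switch to catalytically inactive SPRTN and repeat the check before ordering, because contaminating proteases could still cut.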